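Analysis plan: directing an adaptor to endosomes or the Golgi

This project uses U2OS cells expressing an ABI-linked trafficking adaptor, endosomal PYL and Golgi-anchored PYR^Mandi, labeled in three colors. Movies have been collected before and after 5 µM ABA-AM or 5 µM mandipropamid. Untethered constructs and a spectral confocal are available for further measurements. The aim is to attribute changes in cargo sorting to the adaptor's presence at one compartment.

Dose selectivity will be established before sorting is interpreted. The existing ABA-AM movies cannot be assumed to show endosome-only recruitment, because at 5 µM this ligand weakly activates PYR^Mandi even alongside PYL. Mandipropamid is not expected to activate PYL.

All four ligand–receptor combinations will be measured at 5 µM, followed by a descending ABA-AM series that includes 200 nM. Untethered proteins will be analyzed by raster spectral image correlation spectroscopy, retaining cells whose channel intensities differ by at most threefold.

Each pair's score will be max(Gij/Gi, Gij/Gj), with Gij the cross-correlation amplitude and Gi and Gj the autocorrelation amplitudes. Small signals with meaningful diffusion fits will count as binding, while those too noisy to converge meaningfully will count as zero. Scores will be baseline-corrected with unlinked fluorophores and normalized to tandem fusions, both from that day.

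We will require off-target binding below 10% with clear PYL recruitment. About 200 nM should qualify, although this expectation comes from limited COS-7 evidence. Colocalization at both organelles, before and after treatment, will confirm the dose before the movies are repeated.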